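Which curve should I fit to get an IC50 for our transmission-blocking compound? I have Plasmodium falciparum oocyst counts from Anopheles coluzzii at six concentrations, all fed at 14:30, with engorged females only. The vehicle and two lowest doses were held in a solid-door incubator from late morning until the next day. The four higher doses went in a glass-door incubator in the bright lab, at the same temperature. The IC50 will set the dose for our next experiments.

**Best answer:** Repeat the series under uniform lighting before choosing a dose. In this mosquito, darkness from a few hours before the meal until the next morning increases oocyst prevalence and intensity, despite equal feeding times and similar meal sizes. Your vehicle group was dark and your high doses were lit, so some apparent inhibition may come from lighting. That would probably make the IC50 too low. No choice of curve resolves this, because no concentration appears in both incubators.

Keep all cups dark for three hours before feeding, under foil during it, and in opaque containers for about 18 hours afterwards, then resume 12:12 lighting. Put vehicle and every dose in each incubator, and check temperature and humidity inside the containers.

Over several feeds, fit a dose-response curve to the counts with negative binomial errors and random effects for feed and cup. The IC50 is where 100 × (1 − treated/control) reaches 50. Don't borrow a correction factor for the old counts, since the evidence comes from just one colony and strain.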